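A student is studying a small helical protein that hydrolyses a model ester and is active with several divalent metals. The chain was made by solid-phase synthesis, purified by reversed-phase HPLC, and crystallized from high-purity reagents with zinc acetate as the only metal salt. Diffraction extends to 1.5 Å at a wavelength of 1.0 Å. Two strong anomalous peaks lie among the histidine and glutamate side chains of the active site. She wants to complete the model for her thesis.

**Question 1. Which element should she build, and what justifies the choice?**

She should build zinc. Modelling the added metal becomes risky when a protein arrives with another already bound. For example, an M17 aminopeptidase produced in E. coli can hold cellular manganese through EDTA treatment and crystallization with zinc. Her chain was assembled chemically and has never been inside a cell, so it has no host metal to retain. Zinc was the only metal offered to the purified material, and both the ligands and the anomalous peaks agree with that history.

**Question 2. How should she complete the structure?**

She should begin by processing the data with Friedel mates separate and refining the protein until its phases give clear difference maps. She then places a zinc ion at each peak and uses zinc scattering factors for her wavelength. Next, she checks the orientation of each coordinating side chain, adds any water or acetate supported by density, and applies gentle restraints of about 2.0–2.1 Å to Zn–O and Zn–N bonds.

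After refining coordinates and B-factors, she confirms that each metal has a B-factor similar to those of its ligands and that no substantial residual density remains. Finally, she records the distances, coordination numbers and occupancies, along with how the sample was made. Her existing dataset is sufficient for all of this.

**Question 3. Suppose one ion has a high B-factor and negative difference density. What should she do?**

She should refine that site's occupancy independently, recheck the map, and read a value below one as incomplete filling. In an enzyme purified from cells, an occupancy near 0.8 could conceal manganese, which has 23 electrons as a divalent ion against zinc's 28. Fluorescence and measurements across the zinc edge would then be needed. Her preparation supplies no manganese, so the ordinary interpretation holds and she can report a partly occupied zinc site.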